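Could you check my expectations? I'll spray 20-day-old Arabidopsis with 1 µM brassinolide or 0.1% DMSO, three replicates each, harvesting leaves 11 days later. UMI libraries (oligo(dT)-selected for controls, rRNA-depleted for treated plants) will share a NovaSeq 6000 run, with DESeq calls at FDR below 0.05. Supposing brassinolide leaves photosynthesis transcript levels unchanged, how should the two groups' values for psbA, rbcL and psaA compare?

Let's put the three genes on the board and follow their RNA. All of them, psbA, rbcL and psaA, are encoded in the chloroplast. Their mature transcripts lack stable poly(A) tails, and in plastids polyadenylation mainly marks a small fraction for degradation.

Now we add the oligo(dT) beads. They capture tailed nuclear messages, but let most of these transcripts wash away from our controls, leaving only carryover and some tailed fragments. The rRNA-depletion probes leave chloroplast messages in the treated samples, where they are among the most abundant remaining RNAs. Even a twofold recovery difference could mislead us, and here we expect roughly tens to hundreds of times.

Can anything downstream rescue this? UMIs correct amplification duplicates but cannot count discarded molecules, and sharing a NovaSeq run only equalises sequencing. DESeq's size factors correct overall depth, leaving this transcript-specific bias intact. Because preparation method coincides exactly with treatment, we cannot fit it as a batch effect either.

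So even with no biological change, we should expect all three genes to look far higher in the brassinolide group, very probably passing FDR below 0.05 and falsely suggesting induction. We should prepare both groups identically, using plant rRNA depletion that covers chloroplast rRNAs, with random priming. Using oligo(dT) for both would remove the mismatch but measure these genes poorly. If the libraries already exist, we can remake the controls from retained total RNA or compare both groups by random-primed RT-qPCR after DNase treatment.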